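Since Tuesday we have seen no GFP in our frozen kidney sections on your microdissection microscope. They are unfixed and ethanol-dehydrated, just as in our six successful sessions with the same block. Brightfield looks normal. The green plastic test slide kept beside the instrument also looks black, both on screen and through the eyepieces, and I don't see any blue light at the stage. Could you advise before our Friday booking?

The excitation light is almost certainly not reaching the stage. A black test slide and no blue light point to the microscope, so there is no reason to change your preparation. The likeliest causes are a closed shutter or a light source that is off or has failed.

Using the green test slide, check these in order:

1. Select fluorescence mode, open both the software and manual shutters, and raise the intensity. Check that the field diaphragm is open and no blocking slider is inserted.
2. Confirm that the source is powered, and look for warning lights or an expired lamp counter. Let a mercury or metal halide lamp cool for about 30 minutes before restarting it.
3. Make sure the GFP cube is fully in position, then try another channel. If that lights up, suspect the GFP cube or blue LED. If all are dark, suspect the source, shutter or light guide.
4. With the source off, check that the light guide is seated at both ends, then restart the microscope and software.

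If it stays dark, send us the results and any error messages today, since a replacement lamp or service visit may take days. Keep the block frozen and cut no more sections until the test slide glows. If it is still dark on Thursday, move the booking.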